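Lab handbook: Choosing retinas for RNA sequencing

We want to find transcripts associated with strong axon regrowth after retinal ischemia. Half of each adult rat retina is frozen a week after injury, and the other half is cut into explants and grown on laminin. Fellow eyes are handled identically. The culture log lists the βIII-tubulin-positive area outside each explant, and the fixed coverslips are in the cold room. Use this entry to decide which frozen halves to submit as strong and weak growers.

Rank retinas by axon counts before submitting tissue. Ischemia causes more Müller cells and astrocytes to leave explants, and some express βIII-tubulin. Ranking by the logged area could therefore give you a gene list for glial migration.

1. Restain the coverslips for GFAP and nuclei, and image each entire circumference alongside tubulin. GFAP matters most, because long glial processes without visible nuclei can pass for axons.
2. On coded images of equally sized explants, count thin, continuous, tubulin-positive, GFAP-negative fibers crossing a line 200 µm from the edge. Check GFAP at the line, since glia may reach it.
3. Inspect overlaps in confocal sections. Axons often follow glia, so erasing GFAP-positive pixels would discard real growth.
4. Average about five to eight attached explants per retina, because individual pieces vary widely. Compare each injured eye with its fellow, then choose the strong and weak growers.
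5. Record outside GFAP area divided by explant area, and count double-positive cells separately. These values show whether your sequencing groups also differ in glial migration.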